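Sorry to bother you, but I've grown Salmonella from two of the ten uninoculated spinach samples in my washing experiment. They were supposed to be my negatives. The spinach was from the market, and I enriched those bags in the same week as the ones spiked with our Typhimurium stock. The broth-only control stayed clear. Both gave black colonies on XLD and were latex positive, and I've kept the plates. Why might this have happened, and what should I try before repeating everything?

The likeliest explanation is that a little of your Typhimurium got into those two bags. It happens easily, because enrichment turns a few stray cells into a strong positive. The clear broth control shows the medium was sterile, but says little about steps it didn't go through.

There are three possibilities, in this order:

- Your stock was carried over on gloves, a pipette barrel, shared washing equipment or a leaking bag. Check whether those two were handled just after spiked samples or incubated beside them.
- The colonies are a lookalike, such as Citrobacter, which is common on produce, can be black on XLD and sometimes cross-reacts with latex. A confirmed identification will settle that.
- The spinach already carried Salmonella. This is possible, but two in ten would be unusually high.

First, restreak both onto nutrient agar and freeze a copy of each. Repeat the latex with its control reagent, and confirm the identity by MALDI-TOF, API 20E or invA PCR. Then run O grouping alongside your stock, which should be O:4 (group B). If your stock has a resistance or fluorescent marker, checking for that is quicker still.

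A different serogroup points to the spinach, and your supervisor should know, since it was sold as food. The same group suggests carryover but doesn't prove it. If you need more confidence, sequence both isolates with your stock. A difference of only a few SNPs, in bags handled the same week, would make carryover very likely. If your stock is unmarked ATCC 14028, the match alone isn't proof, because near-identical descendants occasionally occur on produce. A lab that doesn't use the strain could check any unopened spinach from that batch.

For the repeat, handle negatives first with separate equipment, use filter tips, and stand the bags in separate leakproof tubs. Take a blank through every step, between spiked samples, and test some of the spinach batch before the stock comes out. Try this on a small scale first.

Keep your existing data for now. Direct counts from heavily spiked leaves may still be usable, but presence or absence results after enrichment will probably need repeating.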